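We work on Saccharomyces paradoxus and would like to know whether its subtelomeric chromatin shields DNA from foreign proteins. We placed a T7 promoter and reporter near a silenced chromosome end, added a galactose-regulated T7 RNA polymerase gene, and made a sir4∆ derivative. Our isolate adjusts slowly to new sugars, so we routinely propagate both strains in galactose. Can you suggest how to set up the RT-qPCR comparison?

Routine propagation in galactose means your polymerase has had generations to get past the chromatin. At HMR in S. cerevisiae, such exposure can reduce apparent protection from over a hundredfold to a fewfold. Whether your telomere behaves likewise is unknown, so check with a timed induction.

Return to stocks and keep them off galactose. Confirm that the isolate grows in 2% raffinose, then grow triplicate cultures in it to OD600 0.7. Collect a zero point, add galactose to 2%, and sample at 0.5, 1, 2, 4 and 8 hours, diluting to maintain density. Run your usual galactose cultures alongside to assess long-term escape.

Handle the slow adaptation by immunoblotting polymerase in both strains throughout. Compare them once polymerase levels match and sir4∆ RNA is abundant, while SIR+ is still near its starting level. For your isolate, this may be later than the usual two hours.

Use random-primed cDNA and controls without polymerase. Express protection as reference-normalized reporter RNA in sir4∆ over that in SIR+, labeled with the time since induction.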